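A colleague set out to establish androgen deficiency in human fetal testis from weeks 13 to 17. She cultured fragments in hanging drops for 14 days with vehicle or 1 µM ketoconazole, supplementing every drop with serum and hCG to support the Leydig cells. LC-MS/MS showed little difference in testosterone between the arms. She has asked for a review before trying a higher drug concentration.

Change the medium before raising the dose. The hCG may have overridden a partial block of steroid synthesis, and tissue of this age secretes enough testosterone without that support. Repeat the experiment at 1 µM with no hCG or LH, testing responsiveness in a third arm given 1 IU/mL hCG. Collect all medium every two days, pool it by fragment through day 14, and compare testosterone within each fetus. Not every laboratory sees this interference, so run your original hCG-containing pair alongside to check whether it explains your result.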